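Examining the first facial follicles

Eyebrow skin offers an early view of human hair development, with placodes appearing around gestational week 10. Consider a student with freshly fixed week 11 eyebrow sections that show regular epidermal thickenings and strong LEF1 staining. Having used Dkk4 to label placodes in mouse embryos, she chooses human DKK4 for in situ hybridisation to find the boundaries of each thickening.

She should expect only background. Despite active WNT signalling, native human fetal placodes contain too little DKK4 to stain, even when whole-skin RT-PCR is positive.

After checking raw counts and positive cell fractions in human expression data, she should outline placodes with EDAR, FGF20 or SHH. These also demonstrate intact RNA.

To interpret DKK4 on neighbouring sections, she needs human tissue that expresses it. She can culture fresh skin on filters in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2 at 37°C for about 20 hours. This should stain clearly above a vehicle explant, which itself gains weak signal from culture. Embryonic mouse skin, with a mouse probe, supplies the strongly positive comparison.

Positive stimulated explants beside blank, confirmed native placodes justify the description "below detection". If both are blank, the probe and stimulation need troubleshooting. Evidence for this pattern is still sparse, which makes her own controls important, and a negative stain cannot rule out fleeting expression or a biological role.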